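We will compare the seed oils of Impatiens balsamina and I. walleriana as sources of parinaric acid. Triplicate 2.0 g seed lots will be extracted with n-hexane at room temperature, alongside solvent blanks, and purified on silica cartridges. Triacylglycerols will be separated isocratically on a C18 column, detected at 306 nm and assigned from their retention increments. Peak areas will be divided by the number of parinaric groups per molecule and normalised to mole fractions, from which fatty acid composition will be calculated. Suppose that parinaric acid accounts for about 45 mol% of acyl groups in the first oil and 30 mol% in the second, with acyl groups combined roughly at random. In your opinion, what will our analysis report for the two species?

Detection at 306 nm responds to the conjugated tetraene of parinaric acid. Dividing each area by the number of parinaric groups therefore gives reasonable relative molar amounts for triacylglycerols containing at least one. Molecules made entirely of ordinary acids, such as palmitic, oleic, linoleic and linolenic, are effectively invisible and drop out of the normalisation.

That omission would matter little if such molecules made up only a few percent of the oil. With random assembly, however, their fraction is (1 − p)³, where p is the parinaric fraction. This gives 0.55³, or about 17%, for I. balsamina and 0.70³, or about 34%, for I. walleriana. All the parinaric groups are counted, but against too small a total, so the apparent fraction becomes p/[1 − (1 − p)³]. The poorer oil is inflated more, and the calculation can never return less than one third, because every visible molecule carries at least one parinaric group among its three.

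The analysis should therefore report roughly 54 mol% parinaric acid for I. balsamina (0.45/0.834) and 46 mol% for I. walleriana (0.30/0.657). The ranking survives, but the true 15-point gap shrinks to about 8 points, and a 1.5-fold advantage appears as about 1.2-fold. These figures describe only the parinaric-containing triacylglycerols. Whole-oil composition requires a measurement that includes the rest, such as calibrated refractive index or charged aerosol detection, or GC of methyl esters prepared by mild base-catalysed transesterification with protection from light and oxygen.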